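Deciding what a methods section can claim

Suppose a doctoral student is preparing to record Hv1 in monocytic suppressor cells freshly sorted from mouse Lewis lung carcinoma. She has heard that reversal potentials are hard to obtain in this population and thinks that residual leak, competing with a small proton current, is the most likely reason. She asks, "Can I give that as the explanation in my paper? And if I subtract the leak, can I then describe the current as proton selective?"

The answer to both questions is no. These cells do have small Hv1 currents, often under 100 pA, with about a third of the density found in granulocytic cells at pH 7.4. Their tails appear too small to measure reliably. Even the granulocytic reversal moves only about 40 mV per pH unit, rather than 59. Leak is a plausible contributor, but its role is unproven, and proton depletion during the prepulse could also flatten the slope. She may offer either as a possibility. Subtracting leak improves an amplitude measurement, but does not establish which ion is flowing.

Her experiment can proceed without settling the cause.

1. She should use 75 mM NMDG and 180 mM MES or HEPES, omitting sodium and potassium, with pH 6.2 in the pipette and 7.4 in the bath.
2. In a few cells, she should compare short and 500 ms prepulses with and without ClGBI. Well-resolved, blocker-sensitive tails with a reversal that follows pH are usable even if the shift is sub-Nernstian.
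3. If those cannot be obtained, she should keep the cells and run ramps from −60 to +150 mV, taking two seconds each and spaced 10–15 seconds apart.
4. For every ramp, she should fit the −60 to −30 mV segment with a line and subtract it throughout, then average two or three corrected values near +145 mV.
5. She should confirm reversible loss of current through pH 6.4, 6.2 and 5.7. Step families should place threshold near −15 mV at pH 7.4, and about 40 mV higher per unit of acidification.
6. She should end with 200 µM ClGBI during ramps, expecting about 75% inhibition.

If the tails are unusable and the other tests agree, her paper should say that reversal could not be measured reliably, that Hv1 was identified by pH-dependent gating together with ClGBI block, and that selectivity was not determined.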